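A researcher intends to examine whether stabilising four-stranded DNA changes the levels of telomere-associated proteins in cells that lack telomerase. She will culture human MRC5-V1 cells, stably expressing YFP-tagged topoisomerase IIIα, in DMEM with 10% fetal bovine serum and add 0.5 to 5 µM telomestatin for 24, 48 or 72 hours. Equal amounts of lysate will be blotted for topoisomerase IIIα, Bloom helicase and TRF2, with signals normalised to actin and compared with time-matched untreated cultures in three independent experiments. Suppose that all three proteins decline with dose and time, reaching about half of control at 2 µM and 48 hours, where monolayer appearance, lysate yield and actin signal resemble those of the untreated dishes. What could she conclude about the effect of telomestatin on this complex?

A western blot measures how much of a protein is present in a lysate. Because the sample is denatured, each band reports one protein's abundance, whatever partners it had in the cell. With equal loading and normalisation to actin, a halved signal within the linear range means that the protein makes up about half its former share of the extracted protein. Telomestatin stabilises G-quadruplexes, which readily form in telomeric DNA, where topoisomerase IIIα, Bloom helicase and TRF2 work together in cells that maintain telomeres without telomerase.

When three proteins fall together, it is natural to ask whether the cells are simply dying or losing protein generally. To explain a 50% fall, that damage would have to be substantial, and it should appear as a thinner or rounded monolayer, a lower lysate yield or degraded actin. At 2 µM and 48 hours, none of these is seen. Similar yields also argue against a large difference in growth, and the time-matched controls account for the age of the cultures. General toxicity is therefore a poor explanation at this dose and time, which makes it the best point on which to base the conclusion.

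She can conclude that telomestatin lowers the levels of topoisomerase IIIα, Bloom helicase and TRF2 in these telomerase-negative cells in a dose- and time-dependent manner, with each reduced by about half at 2 µM and 48 hours without evident toxicity. Less of each component is thus available to form the complex. This fits a model in which quadruplex stabilisation displaces the proteins from telomeres and leads to their loss, although displacement, and whether the loss comes from faster degradation or slower synthesis, are questions for further experiments. The finding itself is that telomestatin depletes all three components.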